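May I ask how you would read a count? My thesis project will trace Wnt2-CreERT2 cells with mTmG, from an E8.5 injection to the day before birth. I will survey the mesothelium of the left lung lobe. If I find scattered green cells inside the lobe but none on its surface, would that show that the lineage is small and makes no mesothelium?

Report mesothelial label as "not detected," and draw no conclusion about lineage size from mTmG. Under this induction, R26R-EYFP typically marks over tenfold more lung cells, and sparse labeling can leave a real fate unseen. Search the surface again in thick, marker-stained confocal slices. If it stays blank, cross your driver to EYFP/mTmG mice, pulse two or three litters, and keep one uninduced to detect leak. Compare total and mesothelial labeling between littermates before excluding anything. Use EYFP for the main tracing in your thesis.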